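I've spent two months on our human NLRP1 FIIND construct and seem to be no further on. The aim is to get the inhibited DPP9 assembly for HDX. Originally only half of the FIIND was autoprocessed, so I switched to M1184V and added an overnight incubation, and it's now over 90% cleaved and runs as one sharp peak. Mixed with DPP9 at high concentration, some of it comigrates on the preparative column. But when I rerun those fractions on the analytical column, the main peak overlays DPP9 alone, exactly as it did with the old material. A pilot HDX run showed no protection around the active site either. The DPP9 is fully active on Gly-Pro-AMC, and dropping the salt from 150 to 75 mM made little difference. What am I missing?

You're probably missing free UPA. The inhibited assembly has two NLRP1 molecules per engaged DPP9 subunit: an intact FIIND docked through ZU5, and a separate C-terminal fragment whose freed N-terminus enters the active site. After autoprocessing, ZU5 and UPA stay tightly associated, so better cleavage doesn't supply that second piece. FIIND binding weakly on its own would explain both the loss on rerunning and the unprotected active site. The need for added UPA may vary between preps, so confirm it with the comparison below.

Make UPA separately, starting exactly at Ser1213. An N-terminal SUMO fusion cut with Ulp1 (or by endogenous proteases in insect cells) gives the native end, which is worth confirming by intact mass because an extra methionine or tag remnant could spoil binding. I'd co-express it with your current FIIND and DPP9, purify through the FIIND tag, and cleave before SEC. Keep M1184V, since it limits FIIND oligomers. Free UPA tends to oligomerise, so if you reconstitute instead, cleave it in the presence of both partners, starting at about two FIIND and two UPA per DPP9 subunit.

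Before more HDX, look for a shift that survives reinjection and reduced Gly-Pro-AMC turnover, comparing mixtures with and without UPA. By SEC-MALS, expect a leading peak around 250 kDa, versus 200 for bare DPP9. Val-boroPro should displace the UPA N-terminus, making it a useful specificity control, though weak FIIND binding will persist.

If occupancy is still poor, co-express in Expi293 cells, or keep the partners in excess and DPP9 at several micromolar after the D2O dilution. Remember that even a good prep may fill only one side of the dimer, which halves the apparent protection.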